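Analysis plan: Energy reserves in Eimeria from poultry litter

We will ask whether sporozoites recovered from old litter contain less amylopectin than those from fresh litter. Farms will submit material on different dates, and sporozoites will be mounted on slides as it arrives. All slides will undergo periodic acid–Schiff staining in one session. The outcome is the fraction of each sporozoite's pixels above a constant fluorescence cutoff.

Only slides fixed in 4% paraformaldehyde in phosphate-buffered saline (30 minutes) and held in that saline alone (4 °C) will enter the analysis. Methanol fixation and storage at −20 °C might seem protective, but these insoluble granules should not leach. In Toxoplasma it reduces brightness while sparing trends, which here would push pixels below our cutoff and exaggerate depletion.

Support for this choice is qualitative and comes from a related organism, with no established storage limit. We will therefore divide one preparation beforehand to check both preservation methods and our longest expected wait.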